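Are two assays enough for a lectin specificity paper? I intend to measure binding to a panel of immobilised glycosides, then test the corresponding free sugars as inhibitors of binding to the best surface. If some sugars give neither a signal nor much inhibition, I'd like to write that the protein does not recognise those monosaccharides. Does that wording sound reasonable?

Your sentence is about free sugars, and neither assay measures their binding directly. One requires the sugar to fit while tethered, and the other requires it to block the reporter's sites. In the lectin PHL, galactose fails both requirements, using separate pockets that leave no room for an anomeric linker, yet it binds about as well as the main ligand, fucose. Nobody knows how widespread this is, so your claim needs isothermal titration calorimetry.

For each apparent negative, try twenty 2 µL injections of 20–50 mM sugar into 50 µM lectin at 25°C, aiming to finish severalfold above Kd. Match the buffers, subtract the heat of injecting sugar into buffer, and include your known ligand. If stoichiometry is undetermined, fix several plausible values and check that they give nearly the same Kd. Rerun flat titrations at a different temperature, because binding may produce little heat.

Report a Kd for any sugar that binds. For those flat at both temperatures, write "no detectable binding" and state the concentration range.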